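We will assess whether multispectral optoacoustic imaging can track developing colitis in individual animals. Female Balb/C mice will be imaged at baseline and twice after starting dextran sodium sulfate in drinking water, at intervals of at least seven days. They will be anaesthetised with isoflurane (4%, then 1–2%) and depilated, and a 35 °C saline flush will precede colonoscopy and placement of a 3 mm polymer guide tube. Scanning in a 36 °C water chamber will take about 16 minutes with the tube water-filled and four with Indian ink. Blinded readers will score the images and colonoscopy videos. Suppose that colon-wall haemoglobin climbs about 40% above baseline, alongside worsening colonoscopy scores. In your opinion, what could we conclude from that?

Optoacoustic haemoglobin imaging was largely developed on shallow, vascular tissues such as skin and subcutaneous tumours. It relies on light reaching the target, haemoglobin being the main absorber, good acoustic coupling, and a target that stays still and can be outlined. The mouse distal colon meets these conditions reasonably well. It lies within millimetres of the surface, Balb/C mice lack interfering melanin, and flushing removes faeces and loose blood. The water-filled tube displaces gas and steadies the wall, while the ink scan marks the lumen. Provided haemoglobin is quantified from the water-filled scans, ink should not contribute.

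The main alternative explanation is that flushing, colonoscopy and tube placement injure the colon, so that later sessions record accumulated handling damage. To explain the result, this would have to sustain a rise approaching 40%, together with visible disease, for at least a week. Colonic epithelium renews within several days, and minor abrasion or reactive hyperaemia should resolve within that interval. Dextran sodium sulfate, by contrast, causes extensive, sustained inflammation. An inflamed colon may bleed more readily on contact, but that is itself a feature of colitis.

Isoflurane, warming and distension can also alter perfusion acutely. However, they are present at baseline too, so their effects should largely cancel within each animal. A consistent 40% increase would require a substantial systematic difference between sessions, which the fixed procedure makes unlikely. Mice imaged repeatedly on plain water would measure any residual effect, which is probably small.

The reasonable conclusion is that the method detects increased colon-wall blood content accompanying developing colitis, consistent with inflammatory hyperaemia and a thickened, more vascular wall. If individual trajectories follow the blinded colonoscopy scores, it can track disease in individual animals. The 40% is a relative change in haemoglobin signal and should not be read as a calibrated measure of severity.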